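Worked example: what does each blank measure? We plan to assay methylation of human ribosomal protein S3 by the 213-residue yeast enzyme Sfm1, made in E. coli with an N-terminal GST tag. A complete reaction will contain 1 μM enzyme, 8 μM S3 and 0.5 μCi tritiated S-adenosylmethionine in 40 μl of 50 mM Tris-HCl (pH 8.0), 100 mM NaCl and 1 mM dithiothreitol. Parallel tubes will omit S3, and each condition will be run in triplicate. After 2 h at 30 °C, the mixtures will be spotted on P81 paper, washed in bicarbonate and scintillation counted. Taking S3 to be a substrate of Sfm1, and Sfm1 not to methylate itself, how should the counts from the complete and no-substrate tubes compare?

Let's follow the tritium onto the paper. P81 is a cation exchanger, and S3 is a basic ribosomal protein, so it should stick. Arginine methylation preserves the positive charge, and the product is stable in bicarbonate. Tris, dithiothreitol and 100 mM salt should not seriously interfere with the reaction or capture.

We should ask whether the paper also holds unreacted SAM, which carries a positive charge. It holds some, but the bicarbonate washes remove most of it. We start with about 1.1 million dpm, so even 0.1% retention would leave roughly a thousand dpm. That residue appears in both sets of tubes. With 320 pmol of S3 and roughly 6 to 35 pmol of SAM at typical specific activities, transferring just a few percent of the label would put us well above it. Some SAM will decompose over two hours at pH 8, but not enough to erase that margin.

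Could the GST tag spoil things? It can dimerise or hinder access, but it would have to nearly abolish activity to hide the signal with 1 μM enzyme and such a long incubation. We have no reason to expect that, or to expect GST to be an appreciable methyl acceptor.

So we expect the complete tubes to count clearly higher, probably severalfold or more. The no-substrate tubes should give low, nonzero counts from retained SAM and counter background, much like a no-enzyme blank. The difference measures methyl groups transferred to S3.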